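In cyclic dinucleotide synthesis, the detritylated triethylammonium salt of a protected 7-iodo-7-deazaadenosine H-phosphonate dissolves poorly in acetonitrile and couples poorly with a guanosine phosphoramidite. With no DMT group to remove, it is natural to skip the dichloroacetic acid/pyridine treatment and just add pyridinium trifluoroacetate. That wastes both building blocks, and neither extra pyridinium trifluoroacetate nor ethylthiotetrazole rescues the coupling. After the treatment, the same material dissolves better and gives usable coupling without added activator.

Better solubility is the likely explanation, with leftover pyridinium dichloroacetate probably serving as the activator. The treatment could instead work by neutralizing base and removing water carried over from purification, so do not count on a co-solvent to replace it.

Here is one way to do it, with amounts relative to the H-phosphonate.

1. Dissolve the salt in dichloromethane (12 mL per mmol). Add 10 equivalents of water and about 9 equivalents of dichloroacetic acid as a 6% solution in dichloromethane. Stir for 10 minutes.
2. Add about 18 equivalents of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile.
3. Take up the unwashed residue in anhydrous acetonitrile at about 0.4 M, confirming that it dissolves.
4. Add 1.3 equivalents of phosphoramidite in anhydrous acetonitrile, bringing the H-phosphonate to about 0.1 M. Stir for 10 minutes at room temperature without added activator.
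5. Oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes, then continue as usual.

For an H-phosphonate that still carries its DMT group, the usual detritylation and pyridine quench supply the treatment, provided you dry the residue and couple it directly. That earlier treatment no longer counts once you purify the product in triethylammonium bicarbonate. A salt that already couples cleanly with an ordinary activator needs no treatment, and neither does the later cyclization in pyridine.

The benefit is not established for other nucleosides or salts, but the step is cheap, so include it by default when your protecting groups tolerate the acid. If acid tolerance is doubtful, first couple a few milligrams each of treated material and equally dry untreated salt, adding the usual activator to the latter. Compare conversion and protecting group loss by LC-MS.

For the deazaadenosine salt and similar acid-tolerant H-phosphonates, keep the dichloroacetic acid/pyridine treatment before coupling, even when there is no DMT group to remove.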